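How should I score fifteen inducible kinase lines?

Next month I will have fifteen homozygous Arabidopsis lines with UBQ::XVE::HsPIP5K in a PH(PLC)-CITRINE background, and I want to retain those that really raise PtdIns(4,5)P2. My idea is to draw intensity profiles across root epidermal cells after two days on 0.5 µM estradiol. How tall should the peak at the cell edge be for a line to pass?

Scoring edge peaks is the standard approach, but here it can fail highly active lines. Under your conditions PH(PLC) keeps to the root cytosol even while seedling lipids swing heavily from PtdInsP to PtdInsP2.

Score the lipids instead. Per line, take triplicate pools of three six-day-old seedlings for estradiol and again for mock. Incubate each pool for around 20 hours with 10 µCi of ³²P-orthophosphate, resolve the lipid extract by thin-layer chromatography, and measure both spots by phosphorimaging. Pass the lines whose PtdInsP2 clearly rises at the expense of PtdInsP.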